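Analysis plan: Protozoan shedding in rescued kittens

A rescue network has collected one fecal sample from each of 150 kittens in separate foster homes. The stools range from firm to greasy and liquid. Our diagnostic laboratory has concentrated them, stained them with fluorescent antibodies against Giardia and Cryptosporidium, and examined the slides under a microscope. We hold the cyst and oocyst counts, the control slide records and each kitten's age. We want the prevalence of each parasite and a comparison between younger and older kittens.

The counts will be analyzed as recorded. Surveys of cat feces can underestimate prevalence when DNA is extracted directly on magnetic beads, because inhibitors carry over and delay PCR. In that setting, a chloroform:methanol wash before lysis and a spiked amplification control deserve a pilot. Here the parasites were detected by microscopy. No polymerase is involved, so PCR inhibition cannot affect these results, and the samples need neither measure.

1. We will check the control slides for each staining batch. A batch will be accepted if its positive control shows the expected fluorescence and its negative control shows no organisms. Failed batches will be restained.
2. A kitten will count as positive when its slide contains at least one cyst or oocyst with the correct size, shape and staining. A second reader, unaware of the kitten's age, will review doubtful slides and a random tenth of the rest.
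3. Unreadable slides will be repeated where material remains. Otherwise they will be listed as missing and left out of the denominator.
4. Prevalence will be calculated for each parasite as positive kittens divided by kittens with a valid result, with a 95% Wilson interval. Coinfections will also be tabulated.
5. Kittens under twelve weeks old will be compared with older kittens using Fisher's exact test. We will report the difference in prevalence and its confidence interval. Each kitten comes from a separate home, so no household adjustment is planned.
6. Counts among positive kittens will be summarized by median and range, since a few heavy shedders can dominate a mean.
7. The report will describe the outcome as detectable shedding in a single sample. Shedding can be intermittent and microscopy can miss small numbers of organisms, so some infected kittens may have tested negative.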